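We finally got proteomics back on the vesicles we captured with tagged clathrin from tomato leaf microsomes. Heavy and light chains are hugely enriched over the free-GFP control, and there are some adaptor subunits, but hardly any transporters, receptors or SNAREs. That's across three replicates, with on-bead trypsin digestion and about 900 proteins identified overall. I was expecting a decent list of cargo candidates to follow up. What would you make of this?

My best bet is that you captured mostly coat with little membrane inside it. Tagged clathrin also pulls down free triskelia and empty cages, and the missing SNAREs point that way, since real vesicles must carry them. I'd consider three causes, in this order.

1. The membranes were lost or outcompeted by empty coat. Leave detergent out of every step, including the bead washes. Use a buffer that preserves coats, such as 100 mM MES at pH 6.5 with 0.5 mM magnesium chloride, 1 mM EGTA and protease inhibitors, because concentrated Tris and alkaline pH strip them. Enriching vesicles on a sucrose step gradient before capture also removes free clathrin.

2. Vesicles were present, but the digest missed their membrane proteins. Trypsin on beads readily cuts the coat while leaving embedded proteins poorly sampled. Elute in 2 to 5% SDS at 50 °C for 15 minutes, then use S-Trap or SP3 cleanup and digest with Lys-C and trypsin.

3. Cargo was below the detection limit. Each cargo is a tiny fraction of a mixed vesicle population, so coat peptides dominate. Data-independent acquisition or peptide fractionation will help, as should starting from young, expanding leaves.

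To tell these apart, split one fresh capture and wash half with 1% Triton X-100. Elute both in SDS without boiling, and blot beside the input for clathrin and a likely passenger, such as a vacuolar sorting receptor or a TGN SNARE. A clear band that exceeds the GFP control and drops with detergent indicates membranes, so work on digestion and depth. Clathrin alone in both halves points to the capture. If you kept the digested beads, try extracting them with SDS first, as the missing proteins may still be there.

If your prep discards a pellet at around 30,000 g, capture from that too and compare eluates. Plant vesicles keep some clathrin as far as the early endosome, so cargo may sediment there in larger compartments.

Should capture stay poor, switch to conventional gradient purification of coated vesicles, and check by negative-stain EM that the coats contain membrane before paying for more proteomics.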